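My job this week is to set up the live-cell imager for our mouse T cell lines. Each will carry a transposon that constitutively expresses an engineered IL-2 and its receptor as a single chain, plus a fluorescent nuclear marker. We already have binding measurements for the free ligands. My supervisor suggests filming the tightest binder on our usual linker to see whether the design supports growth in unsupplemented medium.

That could make a workable design look dead. Built into its receptor, a tight binder may signal hardly at all, while an attenuated one sustains growth. I will fill the plate with an affinity series crossed with several linkers, plus starved and fed wells. From the images I will divide the marker-positive share of live cells on withdrawal day five by that on day one, then verify the leaders by phospho-STAT5, Bcl-2 and dye dilution. There is little evidence on how general this reversal is, so the strong binder stays in too.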